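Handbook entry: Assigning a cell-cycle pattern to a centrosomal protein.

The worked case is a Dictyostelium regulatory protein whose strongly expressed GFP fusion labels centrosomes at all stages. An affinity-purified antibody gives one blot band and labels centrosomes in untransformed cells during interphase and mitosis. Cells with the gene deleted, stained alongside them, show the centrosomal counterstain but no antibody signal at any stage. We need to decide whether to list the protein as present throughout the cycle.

Agreement between a fusion and an antibody can mislead when excess fusion lingers at the centrosome and the antibody also binds some permanent component. Native timing then calls for movies of a knock-in. Here, deleting the gene removes the staining at every stage, so the antibody is reporting the intended protein in cells that make normal amounts of it. Proceed with ordinary fixed-cell scoring.

1. Fix log-phase parent and deletion cells in the same session. Growing cultures supply dividing cells, and shared handling keeps the samples comparable.
2. Stain with the antibody, a centrosomal marker and a DNA dye, including tubulin where channels allow. The marker lets you find each centrosome without relying on the signal being tested.
3. Collect stacks through whole cells with identical settings for both strains. A centrosome outside the focal plane could otherwise be counted as negative.
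4. Assign stages from the DNA, centrosome separation and spindle shape before viewing the antibody channel. This keeps your expectations from influencing the classification.
5. Search deliberately for each mitotic stage. Mitosis takes only minutes of a cycle lasting about eight hours, so a casual sample will consist almost entirely of interphase cells.
6. Measure centrosomal intensity, subtract local background, and compare with deletion cells at the same stage. Those cells show what the measurement reads without the protein.
7. Record the number examined and the fraction positive for each stage. Pooling all cells could conceal a short departure during division.
8. List the protein as present throughout the cycle if every stage is consistently positive. Cite the staining and its deletion control as the main evidence, because they describe the native protein, and mention the fusion as consistent with them.

This assignment requires no new strain.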